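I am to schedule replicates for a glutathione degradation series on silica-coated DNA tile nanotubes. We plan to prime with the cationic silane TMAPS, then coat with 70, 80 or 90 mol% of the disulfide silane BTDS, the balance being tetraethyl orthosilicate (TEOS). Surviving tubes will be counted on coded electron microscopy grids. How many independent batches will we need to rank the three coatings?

Counting bias would be most people's worry, but coded grids take care of that.

My replicate calculation, though, assumes that proportions in the liquid become proportions in the solid. When building blocks react at unequal rates, a little of the quick one can form a skeleton that decides how the whole material behaves.

TEOS could do that here, leaving all three coatings uncleavable. I would then keep adding batches to resolve a difference that isn't there. On origami crystals, a coat can resist glutathione despite five BTDS per TEOS, probably because the bulkier silane is incorporated late. Labs disagree about this, and for nanotubes it is only my suspicion.

Since minority TEOS can dictate the outcome, I need a TEOS-free coating, with extra precursor and time, before I fix any numbers. I'll borrow the starting conditions for individual origami: sixfold TMAPS and 125-fold undiluted BTDS per nucleobase, rotated for four days. One pilot batch of that and of each blend will get three hours with or without fresh 10 mM glutathione, a wash, and at least three hours in magnesium-free EDTA buffer. I'll book replicates only for coatings that protect before reduction and fail afterwards.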